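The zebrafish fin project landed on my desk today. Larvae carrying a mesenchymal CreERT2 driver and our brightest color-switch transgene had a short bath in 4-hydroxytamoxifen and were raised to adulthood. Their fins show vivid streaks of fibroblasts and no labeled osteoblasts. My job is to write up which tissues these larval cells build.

I need to know how readily this transgene recombines, and vivid streaks cannot tell me. In mice, reporters at one locus can differ over tenfold after a pulse, enough to hide a real fate. That gives me no ranking for fish, so I must test ours.

I will bathe siblings carrying this reporter or a second one together, confirm that both promoters work in osteoblasts, and compare labeled fractions within several clutches. Then I will look for labeled osteoblasts with the more efficient line. My draft will leave a bone contribution open.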